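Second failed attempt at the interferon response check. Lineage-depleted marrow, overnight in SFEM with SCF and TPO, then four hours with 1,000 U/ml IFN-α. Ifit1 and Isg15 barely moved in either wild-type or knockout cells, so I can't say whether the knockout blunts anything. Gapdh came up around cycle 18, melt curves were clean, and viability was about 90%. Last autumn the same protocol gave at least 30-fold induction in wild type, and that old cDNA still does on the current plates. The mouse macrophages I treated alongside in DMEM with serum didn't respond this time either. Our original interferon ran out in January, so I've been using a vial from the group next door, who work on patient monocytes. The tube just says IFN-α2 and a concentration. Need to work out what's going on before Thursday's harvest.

The borrowed vial is almost certainly human IFN-α2, which acts poorly on mouse cells. That fits both cell types failing while the old cDNA still works. A degraded vial is my second guess.

1. Today I'll confirm the species with next door and get mouse IFN-α, mouse IFN-β or universal type I interferon.
2. Before Thursday, I'll treat macrophages for four hours with the replacement at 100 and 1,000 U/ml, the borrowed vial or vehicle, then run Ifit1 and Isg15. Adding poly(I:C) will check that the cells can respond.
3. If the replacement works, I'll freeze single-use aliquots with carrier protein at −80°C and go ahead. If it fails or arrives late, I'll postpone the harvest.

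Neither failed run tells me anything about the knockout.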